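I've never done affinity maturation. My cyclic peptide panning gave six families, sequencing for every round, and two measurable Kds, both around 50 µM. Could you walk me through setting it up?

I'd make a soft-randomized library from each of your best three or four families and work toward monovalent p3 display, so affinity counts for more than avidity. Include both measured binders, then choose by enrichment across rounds. If you panned on multivalent p8, include any clone that rose early and became dominant, even without an ELISA signal or Kd. It may bind too weakly to measure yet mature well. Check that its recovery depends on target, since it could also be a fast grower.

Align each family first, since conserved positions suggest contacts. Fix the cyclizing residues and encode the rest with doped oligos, using 70% parental base and 10% of each other base. That retains each amino acid roughly 40 to 50% of the time. Fully randomize clearly variable positions with NNK. Aim for 10^9 transformants, using a stop-codon template so unmutated plasmid displays nothing.

Build on p3 if the parent gives an ELISA signal above twice background there. Otherwise, improve it on p8 first, fully randomizing any untouched scaffold loops in separate libraries with the selected loops fixed.

Pan the families separately for three or four rounds. Start with target-coated beads and brief washes, because 50 µM binders are easily lost. Then use biotinylated target in solution at roughly 1 µM, 200 nM and 50 nM, tightening only while recovery beats a no-target control. If nothing survives on p3, return to multivalent display.

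Sequence the starting libraries and every round, and rank substitutions by enrichment. Screen about 48 clones per family by competition phage ELISA, then synthesize the best five to ten overall and measure Kds beside the parents.

A tenfold to hundredfold gain is a reasonable hope. To go further, combine the winning substitutions in a second library and add a few randomized flanking residues.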